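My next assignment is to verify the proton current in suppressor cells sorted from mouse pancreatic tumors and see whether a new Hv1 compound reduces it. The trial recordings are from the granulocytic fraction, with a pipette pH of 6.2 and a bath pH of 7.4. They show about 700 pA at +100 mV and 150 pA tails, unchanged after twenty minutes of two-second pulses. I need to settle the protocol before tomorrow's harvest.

The outward current develops as voltage opens proton channels, and the tail is the flow through those still open just after the pulse ends. Whether I can trust its reversal depends on how large it is relative to leak.

If I had the tiny monocytic cells, often giving less than 100 pA altogether, leak would bias their tails and a strict reversal rule would throw away real recordings. Their apparent intolerance of long pulses would also push me toward individually corrected ramps. But these granulocytic cells have 150 pA tails and survive twenty minutes of pulsing. I'll use conventional steps and tails.

I'll begin with well-buffered, impermeant-ion solutions and a holding potential of −80 mV. After checking access resistance and junction potential, I'll collect two-second steps up to +100 mV, leaving time for recovery and estimating leak below threshold.

For selectivity, I'll follow a constant activating pulse with a range of return voltages, plot tail amplitude against voltage, and interpolate the zero crossing. The Nernst prediction is about −70 mV at my starting gradient and about −12 mV with the bath at pH 6.4. I'll measure both. Native granulocytic cells can fall short of the ideal 59 mV per unit, so I will look for a large shift in the right direction without insisting on perfection. Activation should also move positive in the acidic bath and return afterward.

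For the compound, I'll restore pH 7.4, establish a steady end-of-pulse amplitude, and perfuse until the effect plateaus. The result is treated current divided by baseline, compared with cells given vehicle for the same time. Another step family will reveal altered gating, and another reversal measurement will flag a change in internal pH.

I'll close with 200 µM ClGBI as a supporting check, since its washout is slow. My conclusion will apply to the granulocytic fraction that I actually recorded.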